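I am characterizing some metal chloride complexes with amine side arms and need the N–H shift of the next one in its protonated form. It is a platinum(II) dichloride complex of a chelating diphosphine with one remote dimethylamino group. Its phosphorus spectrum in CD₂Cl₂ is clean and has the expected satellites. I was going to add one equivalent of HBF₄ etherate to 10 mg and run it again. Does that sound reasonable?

Your phosphine is chelated to platinum(II), which releases such ligands very reluctantly. Acids with weakly coordinating anions become a problem with labile silver chloride complexes, because AgCl precipitates and phosphorus takes the proton. Cold HCl is the remedy there, but your compound has no comparable route to metal loss. Go ahead with one equivalent of HBF₄. Look for the new N–H and a downfield N-methyl signal, confirm the assignment by ¹H–¹⁵N HSQC, and report the phosphorus shift and platinum coupling as usual.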